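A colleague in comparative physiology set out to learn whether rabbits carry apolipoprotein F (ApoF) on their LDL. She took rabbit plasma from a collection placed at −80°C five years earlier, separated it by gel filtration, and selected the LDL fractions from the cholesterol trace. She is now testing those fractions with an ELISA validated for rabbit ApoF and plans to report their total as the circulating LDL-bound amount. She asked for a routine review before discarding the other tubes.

Assaying only LDL fractions is customary, but here it could falsely suggest that rabbit LDL lacks ApoF. In human plasma, years of freezing move most LDL-bound ApoF into a peak near 96 kDa. She should keep the tubes, assay past albumin, and estimate the original amount as LDL-peak ApoF plus 96 kDa-peak ApoF, excluding the apparently stable 470 kDa HDL-associated pool. Evidence for this reconstruction is thin and may not extend to rabbits, so she should first confirm that fresh rabbit plasma lacks the 96 kDa peak.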